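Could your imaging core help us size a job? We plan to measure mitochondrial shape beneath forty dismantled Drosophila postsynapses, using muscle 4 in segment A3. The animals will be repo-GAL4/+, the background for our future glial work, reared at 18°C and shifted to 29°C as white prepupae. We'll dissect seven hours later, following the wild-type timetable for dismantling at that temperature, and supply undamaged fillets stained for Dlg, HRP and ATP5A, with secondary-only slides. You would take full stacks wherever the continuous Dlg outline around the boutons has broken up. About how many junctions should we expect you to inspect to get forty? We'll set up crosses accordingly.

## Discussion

The number to inspect is forty divided by the fraction of junctions whose Dlg outline has broken up at seven hours. That fraction is being borrowed from wild type, so I need to decide whether it transfers to these animals.

Temperature doesn't worry me much, since white prepupae give a sharp starting point and the timetable is already for 29°C. Undamaged fillets make tearing an unlikely source of broken outlines, HRP helps locate junctions that have lost Dlg, and the secondary-only slides cover background staining.

That leaves the genotype. With no UAS transgene, it's tempting to treat repo-GAL4/+ as wild type. But the usual driver is an insertion in repo itself and behaves as a mutant allele of a gene governing glial differentiation and function. Peripheral glia signal to this synapse, clear material from it and take part in its remodeling. Reduced Repo, or abundant GAL4 at 29°C, could therefore plausibly delay dismantling, even on the muscle side. I don't know that one copy does so, but nothing here tests it. Intact junctions would simply be skipped, and the forty eventually imaged might be an unusually early minority.

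There are only two A3 muscle 4 junctions per animal. If 80 to 90 percent have dismantled, we would inspect about 45 to 50, from roughly 25 animals. If only 20 percent have, that becomes 200 junctions from 100 animals. Those fractions are illustrations, but the difference matters too much for me to size the crosses on the optimistic one.

So I'd treat fifty as the best case and hold off on a firm quote. I'd first score about ten repo-GAL4/+ animals beside ten wild-type animals at seven hours, counting every A3 muscle 4 junction, then budget forty divided by the fraction seen in the driver animals. If that fraction is very low, the dissection should move later before the crosses are scaled up.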